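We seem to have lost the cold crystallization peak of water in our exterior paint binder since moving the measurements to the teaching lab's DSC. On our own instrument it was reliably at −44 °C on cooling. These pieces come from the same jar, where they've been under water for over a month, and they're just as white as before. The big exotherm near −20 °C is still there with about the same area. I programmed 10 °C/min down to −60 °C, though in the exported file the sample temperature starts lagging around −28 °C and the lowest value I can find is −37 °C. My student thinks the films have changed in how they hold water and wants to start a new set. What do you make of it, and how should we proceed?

The teaching lab's DSC isn't getting cold enough. Your sample only reached −37 °C, so it never got to the −44 °C where that water freezes. The unchanged whiteness and −20 °C exotherm both suggest the films are fine, and I wouldn't start a new set.

Lagging from −28 °C points to a cooler at its limit. Ask which cooling unit is fitted, then run empty pans through the same program. If it is only rated to about −40 °C, you need another instrument. If it should go much lower, have the owner check cooldown time, purge flow and frost around the cell. Slower cooling or a hold will only help if the empty cell can get well below −44 °C.

Then run a piece from the same jar on your own DSC, or one with a two-stage cooler or liquid nitrogen. Keep 10 °C/min, since the peak position depends on rate, and check that the measured temperature tracks to at least −55 °C. I expect the peak to return.

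Plot against measured sample temperature from now on, and don't use the teaching lab's melting areas for total freezable water, because the droplets that never froze would be counted as bound.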